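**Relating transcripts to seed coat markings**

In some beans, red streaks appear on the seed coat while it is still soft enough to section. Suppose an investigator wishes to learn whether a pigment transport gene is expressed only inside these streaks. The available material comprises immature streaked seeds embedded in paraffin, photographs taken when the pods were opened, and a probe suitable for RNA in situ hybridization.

Most workers would hybridize first and then search the seed photographs for the corresponding streaks. Curvature and shrinkage make that match uncertain, and dewaxing may destroy a better record. In snapdragon petals, soluble pigments can withstand embedding and are lost only from dewaxing onward. The evidence is qualitative, so examine an unstained bean section, prepared without tracking dye, under brightfield.

If streaks appear in the proper layer and recur in successive sections, **photograph each section before removing its wax**. Hold the camera settings constant, record the fields, and verify the images. Then hybridize alongside a sense control and photograph those fields again. Superimpose the pairs by anatomical features, trace streak and signal separately, and count the cells between their edges in several seeds. Offsets smaller than the error at unused landmarks are unresolved, and very fine claims need checking in fresh tissue. A streak without signal may simply have outlived its transcripts.

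Where colour has faded or spread, fresh photographs with recognizable landmarks remain the fallback.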